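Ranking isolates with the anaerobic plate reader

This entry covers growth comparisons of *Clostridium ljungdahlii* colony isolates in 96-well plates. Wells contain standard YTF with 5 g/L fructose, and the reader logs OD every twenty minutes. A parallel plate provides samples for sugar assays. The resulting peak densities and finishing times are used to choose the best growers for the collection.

1. Before ranking, grow the parent with and without 20 µM iron(II) (8 mg/L ammonium iron(II) sulfate hexahydrate). Plain YTF is iron-limited, which can cost over a third of the biomass and double the time.
2. Follow sugar throughout, because starved cells also finish it reproducibly. Steady consumption with little growth calls for nutrient testing before blaming acidity.
3. Confirm that supplemented cultures accelerate until fructose runs out, since this dose may need adjusting for plates.
4. Rank isolates in that medium, so that iron supply does not cap their scores.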